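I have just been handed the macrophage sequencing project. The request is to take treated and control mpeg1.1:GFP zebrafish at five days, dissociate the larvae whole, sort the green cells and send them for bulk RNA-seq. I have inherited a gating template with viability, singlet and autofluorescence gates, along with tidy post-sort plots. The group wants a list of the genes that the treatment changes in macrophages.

What do those plots actually tell me? They show that the cells are green. Metaphocytes, dendritic-like cells, NK-like cells and neutrophils already express *mpeg1.1* at this age, so tightening the template will not define macrophages. If they supply a tenth of my RNA, a gene fifty times higher in them reads 0.9 + 0.1 × 50, or about six times too high. A treatment that shifts their numbers would look like regulation.

My priority is therefore separate evidence of identity. I will start a cross to red *mfap4* now, add a neutrophil color if available, and collect red and green cells lacking that color.

I cannot assume this works. I will run qPCR on double-positive, GFP-only and total green fractions, looking for depletion of *cldnh*, *flt3*, *eomesa*, *gata3*, *mpx* and *col1a2* in the double positives. Dendritic-like cells worry me most, since they might be red too. Before freezing the gates, I will count stragglers by in situ hybridization and check which macrophages I am losing.

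Failing that, I will sequence single cells and sum macrophage counts by replicate, or call the samples mpeg1.1-positive cells.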